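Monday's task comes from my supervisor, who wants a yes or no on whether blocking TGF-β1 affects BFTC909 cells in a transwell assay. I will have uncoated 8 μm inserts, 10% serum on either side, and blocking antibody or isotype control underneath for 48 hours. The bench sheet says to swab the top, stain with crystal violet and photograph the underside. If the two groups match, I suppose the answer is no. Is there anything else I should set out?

I must save the lower plate and count its floor. BFTC909 cells cross and fall off under these conditions, and this antibody increases the number that collect below. The underside count can stay flat throughout, so matching membranes would not justify a no.

After lifting out the inserts, I will aspirate the wells, fix them with 70% ethanol, wash twice with PBS and count eight random fields at 100×. My supervisor will get an answer based on both floor and underside counts, antibody against isotype, from three independent experiments.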